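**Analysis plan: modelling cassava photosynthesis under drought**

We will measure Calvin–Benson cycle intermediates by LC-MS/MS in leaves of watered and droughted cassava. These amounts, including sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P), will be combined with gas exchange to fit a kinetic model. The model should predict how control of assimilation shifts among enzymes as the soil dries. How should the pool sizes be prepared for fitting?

**Rationale.** A large share of measured cassava SBP can fail to label in ¹³CO₂. Entering the total could make SBPase look more restrictive than it is, however good the calibration.

**Paired fits.** We will fit the model with and without the SBP data and rely on predictions shared by both fits.

**Labelling.** Predictions about SBPase depend on SBP, so we will label about three leaves per treatment at growth light and temperature. Leaves will receive humidified 79% N₂, 21% O₂ and 420 ppm CO₂, with ¹³CO₂ substituted after 1 minute, and be freeze-clamped in the light at 30 and 60 minutes. We will compare SBP, S7P and ribulose 1,5-bisphosphate isotopologues with unlabelled controls.

**Inputs.** Totals will stand if all three label well. If only SBP remains substantially unlabelled, we will also fit with SBP and S7P each multiplied by 1 − m₀, where m₀ is its fully unlabelled fraction at plateau in that treatment. This provisional correction assumes one fully renewed pool and an unlabelled remainder.

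**Reporting.** We will show both versions, marking SBP-dependent predictions as unvalidated wherever labelling data are missing.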